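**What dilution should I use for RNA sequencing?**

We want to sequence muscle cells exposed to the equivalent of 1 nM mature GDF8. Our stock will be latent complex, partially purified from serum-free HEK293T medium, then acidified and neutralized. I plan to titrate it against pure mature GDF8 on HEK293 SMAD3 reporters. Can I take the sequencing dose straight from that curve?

**Best answer:** You risk underdosing. Once acidified, such HEK293T preparations trigger those reporters even without expressed GDF8, inflating the apparent concentration.

Purify empty-vector medium identically, give it the same acid treatment and assay it at your stock's dilution. Test both with and without 100 nM GASP1, an inhibitor that blocks GDF8 but leaves this background standing.

If the background would barely shift your dose, use the curve. If it would matter, dose the muscle cells with pure mature GDF8, and use the protease TLL2 to activate latent stock in reporter assays.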